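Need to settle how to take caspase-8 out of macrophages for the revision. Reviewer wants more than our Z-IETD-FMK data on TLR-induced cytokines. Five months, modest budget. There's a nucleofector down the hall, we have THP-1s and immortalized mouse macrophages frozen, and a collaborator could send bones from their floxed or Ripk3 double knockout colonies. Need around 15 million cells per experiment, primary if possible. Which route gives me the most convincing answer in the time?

Ask for the floxed bones, provided they are Casp8 flox/flox LysM-Cre, with Cre-negative flox/flox littermates. That gives you primary cells with RIPK3 intact, which matters because losing it can hide much of the cytokine phenotype. Avoid flox/null, where deletion may kill progenitors early and leave escapers. Results vary between labs, so check yield and deletion in a pilot.

Also request Casp8/Ripk3 double knockouts and Ripk3 single knockouts, matched for age and sex. That pair tests RIPK3 dependence, and becomes your main comparison if the floxed colony lacks LysM-Cre or deletes poorly.

Start the transfer paperwork now and request four or five mice per genotype, shipped overnight in medium on wet ice. Young adults of six to eight weeks are best, since double knockouts develop lymphoproliferative disease with age. Grow all genotypes for seven days in 100 ng/mL recombinant M-CSF, keeping that high dose unless a lower one matches its yield and deletion. Aim for 20 million or more macrophages per mouse. Freeze spare marrow in 90% serum with 10% DMSO, and practise on local mice first.

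Confirm the loss by blot in every prep, then repeat your original stimulations in at least three independent preps, measuring cytokine mRNA at about 2 and 4 hours, secretion at 6 and 24 hours, and death by LDH release. Include Z-IETD-FMK in every genotype. Any effect remaining in the double knockout is off-target, while an effect in controls that disappears in the Ripk3 knockout suggests your original result involved RIPK3 or necroptosis. The knockout may also differ from the inhibitor because caspase-8 has scaffolding functions.

If the bones can't arrive within about six weeks, nucleofect Cas9 ribonucleoproteins into primary marrow cells, using two independent guides and a non-targeting control. If edited cells die, use Ripk3 null marrow or keep 10 to 30 µM Nec-1s on all groups, accepting that either can mask the phenotype. Blot on the day of the assay. The immortalized macrophages are a cheaper fallback and suit rescue with wild-type or catalytically inactive caspase-8, though clones vary. I'd use THP-1s only if the reviewer wants human data.

Allow a month for shipping and practice and two for experiments, which leaves two for repeats and writing.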